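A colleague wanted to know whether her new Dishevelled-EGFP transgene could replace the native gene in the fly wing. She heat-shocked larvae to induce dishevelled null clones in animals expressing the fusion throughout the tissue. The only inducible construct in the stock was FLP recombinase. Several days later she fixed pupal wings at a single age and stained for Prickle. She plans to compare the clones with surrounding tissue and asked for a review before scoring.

Score Prickle asymmetry inside the clones against tissue well outside them, as she intends. Measure junctional intensity too, average within each wing, and treat wings as the replicates. Null clones in siblings without the transgene will show what failure to rescue looks like. Asymmetry is the deciding measurement, because Prickle can remain at junctions without Dishevelled.

A single fixation time would be risky if she were abruptly pulling a tagged scaffold out of assembled junctions. That can disrupt complexes despite the presence of untagged protein and disturb neighboring cells. Released partners may also return to membranes within an hour, so such experiments need immediate fixation and a time course.

Her heat shock, however, induces only FLP. Nothing captures or cuts the fusion, which stays available as the clones grow over several days. She is asking about a settled state, and there is no sudden extraction to follow. One matched pupal age is enough. If the clones polarize like normal tissue while those without the transgene do not, she can report rescue of Prickle polarity.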